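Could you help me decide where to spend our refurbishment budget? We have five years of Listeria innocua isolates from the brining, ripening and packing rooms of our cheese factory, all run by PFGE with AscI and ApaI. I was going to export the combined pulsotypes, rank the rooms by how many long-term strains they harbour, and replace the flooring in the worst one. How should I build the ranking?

First check who is missing from that export. Entire L. innocua clones, even dominant residents, can give good AscI patterns but nothing usable with ApaI, so requiring both could make your worst room look best.

Cluster every isolate with an acceptable AscI pattern. Repeat each ApaI failure once from a fresh plug, beside a control known to cut with ApaI. If it fails again while the control works and that plug digests with AscI, assign its AscI type plus "ApaI non-typeable". Then rank rooms with these isolates included, marking residents identified by one enzyme.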